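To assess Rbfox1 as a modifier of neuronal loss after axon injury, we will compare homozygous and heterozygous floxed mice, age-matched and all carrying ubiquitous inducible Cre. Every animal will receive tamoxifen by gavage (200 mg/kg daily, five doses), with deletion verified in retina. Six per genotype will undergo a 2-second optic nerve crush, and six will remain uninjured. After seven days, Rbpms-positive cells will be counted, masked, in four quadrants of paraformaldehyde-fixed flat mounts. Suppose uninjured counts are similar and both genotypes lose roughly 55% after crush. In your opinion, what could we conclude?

The tamoxifen regimen stands out, since five doses of 200 mg/kg is substantial exposure to a drug with its own effects on neurons and glia. Could it alter ganglion cell survival or Rbpms staining enough to distort the result? Every animal receives the same course and carries Cre, so those effects are shared, and each injured group has a tamoxifen-treated uninjured baseline. To hide a real role for Rbfox1, the drug would have to cancel a genotype difference or push survival against a floor or ceiling. There is no particular reason to expect cancellation, and a 55% loss is in the usual range a week after crush, leaving ample room to see either protection or worsening. Tamoxifen therefore does not change the interpretation.

The supported conclusion is that deleting both copies of Rbfox1 in the adult, compared with deleting one, has no detectable effect on the loss of Rbpms-positive ganglion cells seven days after crush. The similar uninjured counts also indicate that the remaining copy is not needed to maintain these cells over the period studied. Verified retinal deletion and masked counting make this a credible negative result.

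I would report each genotype's loss relative to its own uninjured group, with a confidence interval for the difference. Six animals per group can argue against a large effect, though a modest one could be missed. At this time point, Rbfox1 does not appear to be a major modifier of ganglion cell loss.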